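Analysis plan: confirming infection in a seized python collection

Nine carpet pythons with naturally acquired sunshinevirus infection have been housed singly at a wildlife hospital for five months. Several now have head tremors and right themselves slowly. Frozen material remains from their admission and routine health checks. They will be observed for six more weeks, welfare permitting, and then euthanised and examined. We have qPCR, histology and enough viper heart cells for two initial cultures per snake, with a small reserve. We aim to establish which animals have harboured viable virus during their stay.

The two cultures will go to each snake's highest-load oral-cloacal swab and its pooled liver and kidney. Although the tremors point to the brain, that organ rarely yields virus months into infection, even when clearly damaged. Shedding continues for months, and repeated sampling lets us choose a date when it was heavy.

Combined oral-cloacal swabs will be collected weekly into buffered saline, with a portion of each frozen. Any snake needing early euthanasia will be swabbed several times beforehand.

All swabs, including any archived since admission, will be ranked within each animal by qPCR. The latest will receive no preference, because loads fluctuate and tend to be lower after about seven months. We will apply no load cutoff, since none is established.

Fluid from the top swab will be vortexed, clarified and passed through a 0.45 µm filter, then cultured in medium containing antibacterial and antifungal agents. Liver and kidney taken at necropsy will be pooled, homogenised and clarified for the second culture. Brain and lung will go to histology, and spare fluid and tissue will be frozen.

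Cultures will be passaged about weekly and inspected for syncytia, alongside controls prepared from uninfected snakes. Isolation will be confirmed by qPCR of the supernatant. If both cultures fail, a reserve culture will receive another high-load swab.

We will report results by animal, specimen and collection date. Either culture can confirm infection, while failure will be recorded as "virus not recovered" and will not exclude it. A swab isolate will be taken to show infectious shedding on that date, without locating virus in any lesion.

The evidence for this allocation is limited, so we will tabulate swab and tissue recovery separately. That tally will favour swabs, which are selected from many dates while tissues are sampled once.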